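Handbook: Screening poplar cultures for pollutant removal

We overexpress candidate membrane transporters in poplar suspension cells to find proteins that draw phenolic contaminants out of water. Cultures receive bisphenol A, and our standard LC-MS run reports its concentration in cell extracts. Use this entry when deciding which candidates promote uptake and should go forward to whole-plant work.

1. Profile dosed and undosed control cells first. Plants glycosylate bisphenol A, and the standard run misses these products, which gain 162.053 Da per hexose. If conversion proves negligible, the parent in cells and medium is enough.
2. Match cell density and induction, then filter and freeze both cells and medium at once. Freezing limits further metabolism, and the medium shows where the dose went.
3. Extract the cells with acidified methanol, and quantify the parent and every conjugate in both fractions against appropriate standards. This step matters most. An exporter can leave cells richer in free compound but much poorer in conjugates, so ranking by the parent could select a protein that expels the pollutant.
4. Total the moles in cells (C) and medium (M), and compare C + M with the dose. Uneven losses can masquerade as transport.
5. Advance candidates whose C/(C + M) exceeds the control value and whose medium contains less, because this supports net uptake. A shift between free and conjugated forms alone points to metabolism or storage.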